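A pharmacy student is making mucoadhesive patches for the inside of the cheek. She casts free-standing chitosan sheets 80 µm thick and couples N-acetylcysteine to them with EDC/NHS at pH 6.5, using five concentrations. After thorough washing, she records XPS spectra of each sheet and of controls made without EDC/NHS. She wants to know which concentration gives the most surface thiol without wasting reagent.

Choose the lowest concentration at which sulfur near 164 eV, corrected for the controls, levels off.

**When would rising sulfur mislead her?** On ultrathin chitosan adsorbed to gold, excess thiol can apparently displace the coating and bind the metal. Thinning and rising gold signal must then be checked first.

**Could that happen here?** No. Her sheets are thick and free-standing, with no metal underneath for thiol to bind.

**What does her sulfur signal mean, then?** The excess over the controls estimates grafted sulfur at the surface, so the ordinary comparison holds.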